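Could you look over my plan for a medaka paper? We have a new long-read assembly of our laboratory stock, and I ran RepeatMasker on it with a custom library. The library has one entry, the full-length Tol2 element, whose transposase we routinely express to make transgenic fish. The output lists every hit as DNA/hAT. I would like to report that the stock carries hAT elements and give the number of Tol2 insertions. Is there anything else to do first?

You can go ahead and count. RepeatMasker takes its superfamily names from the library, so totals become misleading when a consensus carries a name that no transposase supports. Such a family would need its catalytic domain checked first. Your only entry, however, is Tol2, an established hAT element with a working transposase, so its identity is settled.

Apply your usual score threshold, join fragments belonging to the same insertion, and report the total. Describe it as the Tol2 count, since your search did not cover other hAT families.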